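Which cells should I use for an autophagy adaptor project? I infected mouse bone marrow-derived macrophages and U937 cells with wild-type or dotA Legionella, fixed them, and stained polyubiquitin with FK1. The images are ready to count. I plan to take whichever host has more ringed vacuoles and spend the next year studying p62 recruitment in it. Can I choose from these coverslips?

Best answer: Probably. Both hosts can usually be scored intact, with roughly 55–80% of wild-type vacuoles positive. First confirm that wild type is clearly distinguishable from dotA in each. If so, count what you have.

That check matters because FK1 also labels cytosolic polyubiquitin. Bright cytosol can hide rings, making you reject a useful host. Labs disagree about whether this happens in U937 cells, so inspect yours at identical, unsaturated settings.

Only if background obscures the wild-type rings do you need isolated vacuoles. Gently break freshly infected cells in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Remove nuclei at low speed, spin the supernatant onto coated coverslips, then fix and stain. Treat both hosts alike, scoring at least 100 membrane-marker-positive vacuoles per replicate against a dotA threshold. The low-background host should keep its original score, and dotA should stay negative.

A gap that disappears was probably masking and should not decide your project. If it remains, exclude selective vacuole loss before choosing.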